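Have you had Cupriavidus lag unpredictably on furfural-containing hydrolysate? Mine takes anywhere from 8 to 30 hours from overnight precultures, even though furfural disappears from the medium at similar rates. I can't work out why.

My best bet is variation in your precultures. An overnight Cupriavidus culture may be still growing or hours into stationary phase, with different PHB reserves and stress tolerance. Cells can reduce furfural without dividing, so similar removal rates can hide large differences in how many are able to regrow.

Use two seed stages from a fresh plate, harvest the second in mid-exponential phase at a fixed OD, and inoculate at an OD of about 0.2. Including 10 to 20% hydrolysate in that second stage often helps by adapting the cells.

The next suspect is the hydrolysate, since acetate and phenolics remain after furfural is gone, and small pH differences change acetate toxicity considerably. Use frozen aliquots of one batch, buffer to pH 7 and check it after sterilization. Keep flask fill and shaking constant too.

To separate these, inoculate exponential, overnight and two-day precultures in triplicate into the same hydrolysate and into defined medium with matching furfural. Plate for CFUs at inoculation and when furfural clears. Lag that tracks seed age implicates the inoculum, a CFU dip means death followed by regrowth, and a long delay only in hydrolysate points to other inhibitors.

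If it stays erratic, raise the starting OD to 0.5, dilute the hydrolysate or treat it with activated charcoal.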